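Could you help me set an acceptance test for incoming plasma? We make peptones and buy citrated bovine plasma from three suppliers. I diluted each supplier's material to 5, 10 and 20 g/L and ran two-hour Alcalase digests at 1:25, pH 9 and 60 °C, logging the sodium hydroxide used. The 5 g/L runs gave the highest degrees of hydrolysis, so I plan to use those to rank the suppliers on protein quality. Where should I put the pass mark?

Hold off on the pass mark, because those numbers may reflect what is dissolved alongside the protein. Small solutes in citrated plasma can take about a third off measured hydrolysis even at 5 g/L. Since you reduce the enzyme as you dilute, it faces the same amount of them per gram throughout. A supplier with perfectly good protein could rank last because its plasma carries more solutes.

Here is what I would do for each supplier.

1. Divide a sample and keep one part as delivered.
2. Put the other in tubing with a cutoff around 14 kDa and dialyse it cold against distilled water. Replace the water until it stays close to fresh-water conductivity, roughly 1 µS/cm.
3. Repeat your protein assay on the contents. The old concentration no longer applies, and using it would distort your loading, dose and result.
4. Digest both parts at 5 and 20 g/L under your usual conditions.
5. Work out the degree of hydrolysis in percent as 100 × mL of base × normality / (grams of protein × 0.992 × 8.3).
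6. Check any difference between the parts with a free amino group assay, in case the titration is misleading you.

Rank the proteins using the dialysed results. The gap from the untreated result tells you what dialysis gains for each supplier. If the advantage of 5 g/L disappears, do not put it down to protein concentration.

Set the pass mark from repeated lots that make acceptable peptone. If production uses plasma as delivered, test it that way, at your production loading, and call the result process performance. Compare peptide sizes at matched hydrolysis too, since equal scores need not mean equal peptones.

My estimate rests on one enzyme and one plasma source, so trust your own paired results. Before asking anyone to use less citrate, add it back to dialysed plasma, because the responsible solute has not been identified.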